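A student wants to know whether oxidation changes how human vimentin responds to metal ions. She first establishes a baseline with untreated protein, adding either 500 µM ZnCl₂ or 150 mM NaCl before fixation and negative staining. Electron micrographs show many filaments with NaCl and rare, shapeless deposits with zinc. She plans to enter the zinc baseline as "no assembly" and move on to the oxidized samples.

**1. Why is her entry premature?**

Zinc can build thick vimentin bundles while yielding nearly empty grids. They may attach badly or wash away, although this has not been tested. Her assay could therefore score bundled and unassembled protein alike.

**2. How should she obtain the baseline?**

She should image the reaction where it forms, without rinsing. On a slide, she mixes 5 µL of 1 mM ZnCl₂ into 5 µL of 10 µM vimentin (5 mM PIPES, pH 7.0, 0.1 mM DTT). After 15 minutes under a coverslip at room temperature, she surveys the wet sample by differential interference contrast, alongside controls lacking zinc or protein. NaCl filaments are too thin for this and still require electron microscopy.

**3. What would make the result convincing?**

Fibres should fluoresce when FITC-labelled vimentin is included, and protein should pellet after 30 minutes at 100,000 × g. Because bundling is best established for hamster protein, she should also titrate zinc up to 2.5 mM with her human preparation.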